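Dear Mira,

Staining for LC3 is meant to tell us whether a drug has stimulated a cell's recycling machinery. That machinery both generates and digests LC3, so an active drug can leave less of it, unless digestion is blocked. Any marker with a busy disposal route can conceal its own production.

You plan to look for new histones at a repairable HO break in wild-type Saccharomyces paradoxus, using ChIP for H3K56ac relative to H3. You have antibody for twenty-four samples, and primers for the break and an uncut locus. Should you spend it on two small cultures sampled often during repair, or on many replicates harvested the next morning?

Both designs count on a mark waiting to be measured, and whatever is quickly removed won't wait. Deacetylation could do to your signal what digestion does to LC3, leaving you to report that no new histones arrive.

Take the time course, with one change. In S. cerevisiae, sirtuins seem to clear the mark fast enough to flatten the trace despite the checkpoint, and I suspect its relative does likewise. Give one of your cultures 25 mM nicotinamide to inhibit them, from before reassembly onwards. The rise this reveals in S. cerevisiae is fleeting, so cluster your samples where repair product first appears. Hidden deposition should show as a peak in the treated culture, at the break alone.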